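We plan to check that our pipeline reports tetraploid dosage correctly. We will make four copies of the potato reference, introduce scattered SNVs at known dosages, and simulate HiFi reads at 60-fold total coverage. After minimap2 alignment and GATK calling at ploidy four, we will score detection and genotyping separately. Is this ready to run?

Whenever mismatches are counted as variants, ask whether something commonplace could supply them, because rare errors add up over many reads. Viral RNA from artificial bloodmeals, for example, can look spuriously diverse, probably because oxidised bases are miscopied.

The corresponding danger in plants requires sequence that is present in the sample and missing from the reference. Its reads map confidently to related repeats, even in trusted regions, and can do more harm than polyploidy. In such plants Winnowmap2 also tends to trail minimap2, despite their tie in humans.

Your four haplotypes, however, are copies of the reference with only substitutions added. Every read has a correct location, so that source of false calls is absent, and a test of dosage reporting doesn't need it. Run the plan as written, with minimap2 and all of the reads.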